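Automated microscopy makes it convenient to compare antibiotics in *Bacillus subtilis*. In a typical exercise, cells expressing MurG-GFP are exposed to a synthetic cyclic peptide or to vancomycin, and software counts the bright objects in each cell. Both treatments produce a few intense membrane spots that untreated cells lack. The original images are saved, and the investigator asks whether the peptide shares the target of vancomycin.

A quick report would call the peptide a lipid II binder on evidence that a depolarizing agent could also supply. Valinomycin clusters the fluid membrane domains that MurG occupies, leaving the enzyme membrane-bound in large foci. A threshold that retains only bright objects discards the signal that separates these drugs.

Return to the original images, exclude cells that have lost phase density, and score large foci, faint small foci and cytosolic fluorescence independently. Surviving small foci resemble valinomycin treatment. Their disappearance resembles vancomycin, and displacement into the cytosol resembles nisin. Compare all three references at 10 and 30 minutes, since small foci dwindle even under valinomycin. Use doses that slow growth by 50–70%, and give valinomycin 300 mM KCl with a matching control.

The resemblance is only a guide, being qualitative and based on one drug per class. Establish depolarization with DiSC3(5) together with GFP-MinD. Establish wall synthesis arrest by complete overlap of unclustered, membrane-bound GFP-MreB in images taken 30 seconds apart.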